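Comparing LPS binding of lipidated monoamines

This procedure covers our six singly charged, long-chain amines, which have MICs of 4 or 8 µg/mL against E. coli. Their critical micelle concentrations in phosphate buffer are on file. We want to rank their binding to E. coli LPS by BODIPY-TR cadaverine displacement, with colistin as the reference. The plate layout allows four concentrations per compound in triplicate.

The usual approach is to dose widely toward a plateau, but these compounds may never give one. Their signal can fall from about twice the MIC, even below the critical micelle concentration, probably because mixed amine–LPS micelles quench released probe.

1. Plan on 1, 2, 4 and 8 µg/mL for an MIC of 8, and halve these for an MIC of 4. One charge can give considerable displacement at a quarter of the MIC.
2. First take one compound to four times its MIC under identical assay conditions, because this window is only provisional. Include LPS, since clear wells and LPS-free blanks cannot exclude quenching.
3. Put responses on one scale with 100 × (F − F0)/(Fref − F0). F is the sample, F0 is LPS plus probe, and Fref is that mixture with 60 µg/mL colistin.
4. Report any drop exceeding replicate error, but leave it out of fits, as it may understate binding. Do not call the peak saturation.
5. Rank on rising segments at matched molarity. Lower the series if it peaks early, or extend it twofold if responses remain small and rising.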